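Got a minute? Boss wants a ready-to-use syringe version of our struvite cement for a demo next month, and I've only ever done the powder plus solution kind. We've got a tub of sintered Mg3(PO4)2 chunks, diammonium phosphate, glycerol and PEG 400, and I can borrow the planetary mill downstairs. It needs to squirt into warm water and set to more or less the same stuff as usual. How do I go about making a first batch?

Suspend the powder and solid DAP in glycerol, and the bath supplies the water. Crush and mill the chunks to roughly 10 to 20 µm. Don't overdo it, as powder of a few microns can give dittmarite with hardly any struvite, probably by keeping water out. Grind the DAP separately and keep everything dry.

As a starting point, mix 10 g Mg3(PO4)2 with 4 g DAP, then work in 4 g glycerol, adding more until it's like toothpaste. If it's too viscous, swap in some PEG 400, or replace a quarter of the Mg3(PO4)2 with 3 to 4 µm powder, milled in ethanol and dried. The blend flows better than either size alone but costs some struvite.

Extrude through a 2 mm opening into 37 °C water, keeping it thin because it sets from the outside in, more slowly than usual. If it disperses, use less liquid or try the blend. Check for struvite by XRD after one to three days, and test a capped syringe after a week's storage, as it can stiffen.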